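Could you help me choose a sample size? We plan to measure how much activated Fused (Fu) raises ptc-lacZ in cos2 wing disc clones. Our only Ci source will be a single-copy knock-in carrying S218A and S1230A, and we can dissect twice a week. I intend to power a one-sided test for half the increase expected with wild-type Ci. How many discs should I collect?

Your calculation assumes that a partly disabled protein gives a smaller version of the normal response, in cells that also lack one of its partners. Combined defects need not scale like that. They can abolish a response or turn it around, and no amount of replication lets a one-sided test detect the opposite change.

You have removed two Fu sites as well as Cos2. Your test could well come back nonsignificant, and you would report a real decrease as no response.

Without Cos2, Fu still strongly stimulates intact Ci, but variants missing site clusters fail to rise and typically lose a third to two-thirds of their activity. The cause is unknown and the evidence is narrow, so allow for no change too. Estimate the variation between discs in a pilot, then power a two-sided test for a change of about a third of the variant's baseline. Budget for dose-matched wild type, which should rise, and for both alleles with and without Fu in smo clones that keep Cos2.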